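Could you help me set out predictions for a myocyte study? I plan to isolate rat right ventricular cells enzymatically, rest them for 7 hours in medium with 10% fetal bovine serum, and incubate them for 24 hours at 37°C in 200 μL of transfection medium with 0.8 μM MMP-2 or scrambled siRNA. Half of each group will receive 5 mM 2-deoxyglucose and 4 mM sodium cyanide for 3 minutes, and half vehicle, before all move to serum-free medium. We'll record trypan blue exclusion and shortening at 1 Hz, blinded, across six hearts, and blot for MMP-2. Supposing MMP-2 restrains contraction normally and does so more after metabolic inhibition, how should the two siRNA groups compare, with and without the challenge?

If MMP-2 restrains contraction, lowering it should increase shortening, and the gain should be largest where the restraint is strongest.

Adult myocytes do deteriorate in culture, and a day of transfection could kill some cells or weaken the survivors. However, the scrambled group has the same reagent, siRNA concentration and time in culture, so that stress affects both groups. To obscure the comparison, it would have to leave too few contracting cells to measure or affect one sequence much more than the other, and nothing here suggests either. Your trypan blue counts will show any substantial loss, and the blot will show the extent of knockdown.

With effective knockdown, expect MMP-2 siRNA cells to shorten more than scrambled cells under vehicle. Deoxyglucose and cyanide should depress shortening in scrambled cells, while knockdown cells should retain a larger fraction of their own vehicle value. The knockdown group should therefore contract better in both conditions, with a greater advantage after the challenge, which you can test as an siRNA-by-challenge interaction across the six hearts.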